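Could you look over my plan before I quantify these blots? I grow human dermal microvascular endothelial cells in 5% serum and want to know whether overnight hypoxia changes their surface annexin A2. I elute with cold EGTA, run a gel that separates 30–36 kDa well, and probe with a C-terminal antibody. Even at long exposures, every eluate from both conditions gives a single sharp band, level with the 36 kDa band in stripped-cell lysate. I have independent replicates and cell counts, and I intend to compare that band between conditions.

Your plan is sound. The concern with endothelial cells in serum is that some surface annexin A2 may run near 33 kDa, making the upper band an underestimate. A chymotrypsin-like activity, probably from serum, and plasmin can both generate such fragments. When that happens, one inhibitor leaves the other enzyme working, and you need chymostatin plus α2-antiplasmin during culture.

Your antibody would detect those fragments and your gel would separate them, yet you see none in either condition. The match to lysate also confirms that your band is full length. You can therefore proceed normally.

1. Choose an unsaturated exposure and subtract local background from each band.
2. Correct for the fraction of eluate loaded, and divide by the cell count.
3. Check the eluates for a cytosolic marker, since hypoxia can make cells leak.
4. Calculate the hypoxia-to-control ratio within each independent experiment, and report the ratios with their spread.

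Leave the medium as it is. Adding plasmin inhibitors could alter annexin A2 release, and you have no cleavage to prevent.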